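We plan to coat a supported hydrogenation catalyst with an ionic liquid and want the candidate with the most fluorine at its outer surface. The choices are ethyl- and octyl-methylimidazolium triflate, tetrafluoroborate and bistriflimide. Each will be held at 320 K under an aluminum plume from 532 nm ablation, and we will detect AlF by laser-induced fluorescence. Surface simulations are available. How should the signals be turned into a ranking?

Measure each anion's response against bistriflimide, and rank surface fluorine only with independent confirmation. The reason follows from how the signal arises.

Aluminum must reach fluorine, react, and leave as AlF. At fixed settings, write S = kRN, where k describes the apparatus, N is the fluorine within reach, and R is the efficiency of producing AlF that escapes. For two liquids,

S₁/S₂ = (R₁/R₂)(N₁/N₂).

Ranking by brightness assumes that R is constant and that N means outer-surface exposure. Yet triflate gives 10–15 times less AlF than bistriflimide at similar simulated exposure, while tetrafluoroborate about equals bistriflimide with a third to a sixth of the exposure. Competing reactions or AlF destruction probably explain triflate, though neither has been demonstrated.

First, cancel k by alternating each candidate with the bistriflimide of the same cation at your working fluence. Compare the integrated signal ratio with the simulated exposure ratio. If they are close, the simulation is adequate for planning that pair. Otherwise, set averaging from the measured ratio. Check purity after a surprising mismatch, remembering that the ethyl triflate is weak across suppliers.

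Second, raise the signal for triflate by working near 42 J/cm², where it is faint but quantifiable. The other anions give about triple their 11 J/cm² signals, although surface sensitivity may suffer.

Third, examine N. At both fluences, compare octyl-to-ethyl yield ratios with simulated ratios for outer-surface exposure and bulk fluorine density. For bistriflimide and tetrafluoroborate, expect the longer chain to cost about a third of the signal but three quarters of the exposure, generally leaving yields nearer the bulk limit. Triflate shows no drop and fits neither limit. Lower fluence moves bistriflimide, but not tetrafluoroborate, toward the surface limit, which suggests some surface sensitivity but could be coincidence.

Knowing the response therefore does not give you exposure. Report AlF yields as yields, and choose the coating after checking the ranking by low-energy ion scattering.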